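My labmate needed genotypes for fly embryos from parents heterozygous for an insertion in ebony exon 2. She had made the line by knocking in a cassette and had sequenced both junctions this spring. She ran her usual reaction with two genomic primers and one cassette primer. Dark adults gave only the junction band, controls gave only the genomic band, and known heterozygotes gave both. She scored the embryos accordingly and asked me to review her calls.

Her calls can stand. This assay fails when an insertion is assumed from a stock description and mutant chromosomes still yield the wild-type band. That can happen with classical e^1, making the e^11 deletion a safer target, although laboratories' findings are mixed and each stock needs checking in dark homozygotes. She has already sequenced her own insertion, and her homozygotes lack the genomic band. She should keep scoring junction only as mutant, genomic only as wild type, and both as heterozygous, with known controls on each gel.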